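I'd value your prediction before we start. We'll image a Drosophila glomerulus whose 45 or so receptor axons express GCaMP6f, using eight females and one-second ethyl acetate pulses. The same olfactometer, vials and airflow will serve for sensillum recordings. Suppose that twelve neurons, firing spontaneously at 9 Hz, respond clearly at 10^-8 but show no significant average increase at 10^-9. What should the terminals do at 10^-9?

Nominal dilutions often differ between rigs, but your shared delivery system removes that concern.

Consider instead that you're moving from a method that takes one contributor per trial to one that takes dozens. A common increment grows in proportion to the number of contributors, while independent scatter grows only as its square root. The collective measurement can thus be more sensitive even with a less precise detector.

For Poisson firing, each of your neurons varies by about three spikes in a one-second window. One added spike is a third of that, and averaging twelve recordings can still leave it uncertain. Across 45 axons, it amounts to as much as 2.2 standard deviations in a single trial. If you took the electrode result as the truth, you'd set the threshold too high and might dismiss real fluorescence changes.

I would expect a small but measurable terminal signal at 10^-9, provided your optics are good and the firing isn't strongly correlated. Imaging can outperform single-neuron recordings in this way, with pooling the probable reason, but the evidence covers just one odor-receptor pair.

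Outline all the labeled terminals together and average each fly's presentations. Check for a response above solvent that increases with concentration, and confirm it in projection neurons if you can. If drugs or rearing conditions enter the project, remember that they can alter terminal calcium separately from firing, and compare spike dose-response curves before reporting changed receptor sensitivity.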